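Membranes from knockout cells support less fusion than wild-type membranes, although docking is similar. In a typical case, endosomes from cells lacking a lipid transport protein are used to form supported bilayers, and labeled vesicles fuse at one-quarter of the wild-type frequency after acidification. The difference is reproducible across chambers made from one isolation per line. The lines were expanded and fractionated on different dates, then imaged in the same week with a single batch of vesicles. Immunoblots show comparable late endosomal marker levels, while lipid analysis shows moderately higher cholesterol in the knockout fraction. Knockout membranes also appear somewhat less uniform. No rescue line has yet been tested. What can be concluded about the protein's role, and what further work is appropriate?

You can conclude that this knockout preparation supports less fusion, at a step after docking, but not yet that the protein is responsible. With one isolation per line, made on different dates, genotype is confounded with preparation, and the chambers are only technical replicates.

Preparation differences are the first thing to exclude, particularly because the knockout membranes are less uniform and the two fractions probably had different storage histories. Ask whether the knockout fraction was frozen while awaiting imaging, since thawed endosomes can form uneven bilayers that dock normally but fuse poorly. A real effect through altered lipid composition is also plausible, although cholesterol varies with confluence and serum. A clonal or off-target effect is the third possibility.

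Grow and fractionate both lines side by side at least three times, matching confluence, serum lot and storage time. Keep the fractions unfrozen at 4 °C and use them within two weeks. Image them blind, treat each isolation as one replicate, and check bilayer coverage and mobility by photobleaching. Comparing uniform and patchy regions in the existing movies offers a quick first clue.

If the defect disappears, handling was the likely cause. If it persists, test a rescue line at near-endogenous expression, or an independent knockout clone while that is being made. Rescue by the wild-type protein but not a transport-deficient mutant would implicate lipid transport. Then test cholesterol by lowering it in knockout membranes with methyl-β-cyclodextrin and raising it in wild-type membranes, measuring the levels achieved. Even successful rescue would not show that the protein acts directly in fusion.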